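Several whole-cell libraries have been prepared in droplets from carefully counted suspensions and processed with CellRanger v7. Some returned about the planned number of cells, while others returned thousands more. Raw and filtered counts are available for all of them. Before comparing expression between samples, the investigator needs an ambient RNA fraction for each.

Most people would hand each filtered matrix straight to SoupX. To see why that can fail, consider markers that make up a share s of ambient RNA, in a cluster that does not express them.

Real cells with C total UMIs and contamination p contribute p × C × s marker counts. Empty droplets with E total UMIs contribute E × s. Dividing their sum by (C + E) × s gives:

estimate = (pC + E) / (C + E)

This approaches one in clusters dominated by empties. Such clusters probably explain why excess calls can multiply the library's estimate, making correction erase real expression.

The remedy is to shrink E beforehand. Wherever extra calls accompany a separate low peak in log UMIs, set `--force-cells` to about 1.2 times planned recovery. Part of that peak should survive, showing that the cap reaches beyond the good cells. Otherwise, raise it. Discard barcodes below each library's own trough unless they have distinctive markers, recluster, and run SoupX with the full raw matrix.

The margin rests on limited evidence, so check that neighboring caps agree.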